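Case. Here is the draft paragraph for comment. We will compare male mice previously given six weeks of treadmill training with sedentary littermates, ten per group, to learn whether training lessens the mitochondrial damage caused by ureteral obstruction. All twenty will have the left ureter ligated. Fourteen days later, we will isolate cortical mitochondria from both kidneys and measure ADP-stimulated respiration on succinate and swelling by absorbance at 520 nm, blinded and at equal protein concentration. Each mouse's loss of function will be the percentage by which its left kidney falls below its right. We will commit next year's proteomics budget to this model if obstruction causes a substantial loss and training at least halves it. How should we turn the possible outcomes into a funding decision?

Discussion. Your rule looks easy to apply: fund if sedentary mice lose a lot and trained mice lose half as much or less. But it treats the right kidney as a record of what the left would have been without obstruction. That kidney has spent fourteen days doing the work of two, and no mouse in the design shows what an unaffected kidney looks like.

Suppose compensation raises its respiration in sedentary mice, while trained mice meet the demand with less adjustment. From a baseline of 100, sedentary kidneys might read 70 on the left and 140 on the right, a 50% loss. Trained kidneys might read 70 and 100, a 30% loss. You would be most of the way to your threshold with no protection at all. Conversely, if training improved compensation, the higher denominator could hide a real benefit.

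Does equal protein loading remove this? It corrects for a bigger kidney yielding more mitochondria, but not for altered activity per milligram. Blinding and littermates do not help either, because the shift would be biological. Comparing left kidneys directly is better, though it cannot separate reduced damage from a higher starting level after training.

Compensatory growth is well established, whereas a training-dependent shift in respiration is only a risk. The right kidneys may prove stable, but I am not sure enough to put a year's budget on it, and even matching right kidneys could conceal different baselines.

I would add trained and sedentary sham-operated groups, processed alongside the others, and calculate each obstructed group's loss against its own shams. Make respiration the deciding measure, with swelling as support.

Fund the proteomics if the sedentary loss is substantial and training at least halves it on that basis, with better absolute respiration in the obstructed kidneys and an interval that clearly excludes no benefit. Defer if the estimate is too imprecise. Decline if the injury is small, protection clearly falls short, or the halving appears only against the right kidney.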